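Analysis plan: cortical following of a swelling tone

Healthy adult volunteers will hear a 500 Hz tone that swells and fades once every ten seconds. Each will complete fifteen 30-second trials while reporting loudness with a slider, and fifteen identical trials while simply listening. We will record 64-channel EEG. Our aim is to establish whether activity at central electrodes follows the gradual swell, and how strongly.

The primary outcome will be the 0.1 Hz response alone, after transient removal. Continuous rating adds weak phase locking at 0.2 and 0.3 Hz while barely changing the fundamental, so the customary harmonic sum could overstate slow following.

Data will be high-pass filtered at 0.02 Hz and average referenced. During rating, each swell brings a brief frontal transient whose repetition could contaminate 0.1 Hz. In both conditions, we will therefore smooth each trial, s0, with a 0.5-second moving mean, giving s1. A 2-second median filter and then a Gaussian filter (1-second full width at half maximum) will turn s1 into s2. We will analyze s0 − s1 + s2.

At Cz and its neighbors, we will take trial-averaged log power at 0.1 Hz, subtract the mean of the two adjacent bins, and test against zero across participants. We will compare conditions at each frequency before and after filtering, reporting rating-dependent harmonics separately. If rating alters the fundamental, we will score the listening trials. If the filtered fundamental is at chance, as expected, we will report no reliable slow response.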